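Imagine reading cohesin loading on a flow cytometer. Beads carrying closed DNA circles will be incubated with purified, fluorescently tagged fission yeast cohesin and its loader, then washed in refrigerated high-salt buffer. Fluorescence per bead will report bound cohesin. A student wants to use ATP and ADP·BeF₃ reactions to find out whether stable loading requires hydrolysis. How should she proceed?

1. Most people would first compare the freshly washed beads. Why is that insufficient?

ADP·BeF₃ traps a DNA-encircling intermediate that resists cold salt. Its fluorescence looks like completed loading.

2. What should she add?

She should read each washed reaction, including a nucleotide-free blank, then read portions held in high salt for 60 minutes at 32°C or on ice. The warm treatment dislodges the intermediate but spares ATP-loaded cohesin.

3. Which comparison decides the matter?

She should expect warmed ADP·BeF₃ beads to dim while warmed ATP beads stay bright, and judge stable loading from that pair.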